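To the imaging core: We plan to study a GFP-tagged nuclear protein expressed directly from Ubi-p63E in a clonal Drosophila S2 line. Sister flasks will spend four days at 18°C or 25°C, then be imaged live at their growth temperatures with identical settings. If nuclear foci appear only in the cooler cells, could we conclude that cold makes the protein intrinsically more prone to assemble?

Foci usually raise the question of fixation artefacts, which live imaging removes. The harder issue is that your treatment acts on the cell's production and disposal of the protein as well as on its behaviour. Those rates can change unequally even under a constitutive promoter, so one treatment may change two variables.

Many proteins form foci once they pass a threshold concentration. If the cooler cells simply hold more, you could credit cold with an effect that equal overexpression would produce at 25°C.

In female flies, MSL1 and MSL2 expressed together from Ubi-p63E at 86Fb are more abundant at 18°C, whereas GAL4/UAS output tends to drop. That increase is unexplained, and for your protein in cultured cells it is only grounds for checking.

Foci alone would therefore not support your claim. Please blot independent cultures from both temperatures against a twofold dilution series. Divide the loading-normalised signal at 18°C by that at 25°C. A ratio close to one would argue against a dose effect. If it is higher, compare cells with matched nuclear concentrations, and see whether the foci still require cold.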